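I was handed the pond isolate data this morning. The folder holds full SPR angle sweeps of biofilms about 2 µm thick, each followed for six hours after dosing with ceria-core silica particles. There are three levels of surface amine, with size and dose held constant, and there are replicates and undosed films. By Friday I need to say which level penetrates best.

My instinct is to sort by angle, but loosening can drive that down for eight hours or so even when particles get through. The waveguide feature might fade, so I can't count on that either. I need the dip's floor, which rises as particles scatter near the gold. I'll fit minimum reflectivity from unscaled sweeps, calculate R(t) − R(dosing), and subtract the undosed change. The quickest, largest lasting rise beyond replicate scatter ranks first. I'll request confocal stacks, since this readout has little validation and restructuring could mimic entry.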